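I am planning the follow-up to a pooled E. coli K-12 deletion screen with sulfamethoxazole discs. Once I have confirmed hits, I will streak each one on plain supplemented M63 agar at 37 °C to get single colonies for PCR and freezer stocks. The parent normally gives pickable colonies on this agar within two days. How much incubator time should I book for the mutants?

Book the same two days you would for the parent. Sulfonamide-resistant mutants are slow to appear when they are growing inside the drug's inhibition zone, which is why the screen and any retests with discs get a week. Your streaks are going onto plain agar, and without the drug these mutants grow at normal speed. The delay therefore has no bearing on this step. Streak for single colonies, incubate at 37 °C as usual, and pick for PCR and stocks as soon as the colonies are large enough.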